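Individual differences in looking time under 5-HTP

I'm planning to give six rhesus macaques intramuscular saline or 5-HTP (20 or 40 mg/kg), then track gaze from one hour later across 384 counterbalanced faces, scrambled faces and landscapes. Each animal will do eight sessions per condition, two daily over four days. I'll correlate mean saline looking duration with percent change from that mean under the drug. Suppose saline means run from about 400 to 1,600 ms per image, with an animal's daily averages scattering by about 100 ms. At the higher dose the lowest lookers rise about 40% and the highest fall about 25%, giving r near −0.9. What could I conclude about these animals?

Your saline mean appears on both axes, so noise in it will produce some negative correlation by itself. But daily scatter of 100 ms over four days gives a standard error of roughly 50 ms, against a 1,200 ms range between animals. Regression to the mean should shift the extremes by only around 10 ms, whereas you see about +160 and −400 ms.

The handling could also do something of its own. Injection and restraint affect arousal, and repeated images become dull, but saline shares the injection, and habituation should cancel if treatment days are interleaved. The drug could cause drowsiness and lost eye tracking, which might shorten long looks, but would not readily lengthen short ones. Valid-tracking time and completed trials will show whether this contributes.

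You could reasonably conclude that the higher dose has a real, baseline-dependent effect in these six animals, raising looking in low lookers and lowering it in high lookers. Their range roughly halves, to about 560 to 1,200 ms. I would plot drug against saline means to show that compression directly. The result would not establish that their natural serotonin levels differ, and calling it social would require a larger effect for faces than for the other images.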